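Nearly all the radioactivity can be recovered from a plasma extract while one drug metabolite is missing altogether. From my reading, the fragile molecule probably decays during lengthy preparation into another expected metabolite, taking its label along. The recommended check is an untouched frozen aliquot, minimally processed.

I've also been reading about metronidazole in eggs, which fades over weeks of refrigeration by an unknown mechanism. Standards added at extraction can't reveal the earlier loss. In both cases, reassuring quality checks accompany a sample that has changed before measurement.

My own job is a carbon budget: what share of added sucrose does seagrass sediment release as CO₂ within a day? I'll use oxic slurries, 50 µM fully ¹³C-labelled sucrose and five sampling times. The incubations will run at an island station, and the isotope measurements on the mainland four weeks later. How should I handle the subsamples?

I too have a gap in which label can move from one compound to another. Sucrose is my vanishing residue, and CO₂ is my innocent-looking product. Respiration in transit would exaggerate the share released, while stored standards read perfectly. Poison is the obvious answer, but even a heavy dose of mercuric chloride may leave these sediments metabolising.

The frozen reserve carries over, although mine will set a ceiling on the product. At each time, including zero, I'll withdraw 5 ml. I'll seal 3 ml in a nitrogen-flushed, gas-tight vial with at least 50 µl of saturated mercuric chloride, handled as hazardous waste, and immediately freeze 2 ml unpoisoned at −20 °C for sucrose analysis. Vials with excess ¹³C above twelve times the labelled sucrose lost, beyond combined error, will be reported and omitted from the budget.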